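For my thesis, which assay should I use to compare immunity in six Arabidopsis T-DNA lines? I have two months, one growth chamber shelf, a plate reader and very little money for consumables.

I'd use a bacterial growth assay with Pseudomonas syringae pv. tomato DC3000. It measures resistance directly and needs little beyond agar, tips and needleless syringes. Sow now, because plants take four to five weeks, and sow again in each of the next two weeks to get three independent runs. Grow them at 22°C with 10 to 12 hours of light. Include Col-0 (or the matching background) and a susceptible control such as sid2, and confirm homozygosity by PCR while they grow.

Use six to eight plants per genotype per run, randomized in small pots so that the batches fit your shelf. Infiltrate three leaves of matching age per plant at OD600 0.0002 in 10 mM MgCl2. On day three, grind two discs per plant in 200 µL, dilute tenfold down to 10^-6, and spot 10 µL on King's B with rifampicin. Count after about two days at 28°C, and sample a few plants on day zero to check delivery. Compare log CFU/cm² against wild type using Dunnett's test, with run as a block. Expect to resolve differences of about half a log. Practice infiltration on spare plants first, since wounded leaves add scatter.

If a line matches Col-0, report that as equal DC3000 growth, since this strain can hide modest resistance differences, probably because its toxin coronatine suppresses salicylic acid defenses. That doesn't hold everywhere, so if you can borrow a coronatine-deficient strain, check by testing both strains on that line and Col-0 in a later run.

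If your reader measures luminescence and your genes might act in early signaling, the flg22 ROS burst is a good alternative. Float 4 mm discs on water overnight in a white plate, replace the water with 100 nM flg22, 100 µM luminol and 10 µg/mL horseradish peroxidase, and read immediately for 40 minutes. It can use spare leaves taken before infection, but a normal burst doesn't guarantee normal resistance.

If space or permission to use the pathogen is the obstacle, use seedling growth inhibition. Move five-day-old sterile seedlings into liquid MS with or without 100 nM flg22 and weigh them ten days later. That's also your fallback if the lines need bulking or seed arrives late and there is no time for adult plants.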